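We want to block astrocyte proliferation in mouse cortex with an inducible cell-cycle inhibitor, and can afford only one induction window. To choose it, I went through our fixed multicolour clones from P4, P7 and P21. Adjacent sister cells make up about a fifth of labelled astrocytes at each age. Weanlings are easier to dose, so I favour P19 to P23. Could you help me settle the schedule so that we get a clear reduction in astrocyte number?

The usual shortcut is to take adjacent sisters as newly divided cells, and here it would have you blocking division after it has virtually finished. Their share holds near 20% because separation slows along with proliferation, leaving many older pairs apparently parked together. Induction at P19 would probably change astrocyte numbers very little, even with a perfectly effective inhibitor.

Aim to have the inhibitor active in the first postnatal week, covering P4 to P7. Clones nearly double over those days and grow little afterwards.

Before committing, stain spare sections from all three ages for Ki67, or give a few pups a short EdU pulse. Calculate 100 × positive labelled astrocytes / labelled astrocytes scored for each animal, and choose the window from that curve, allowing time for the inhibitor to be expressed. This check matters because the timing has limited support and could differ in your line.

Judge the block by EdU uptake and final clone size against controls. Pairs formed before induction may linger, so their presence would not show that it failed.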